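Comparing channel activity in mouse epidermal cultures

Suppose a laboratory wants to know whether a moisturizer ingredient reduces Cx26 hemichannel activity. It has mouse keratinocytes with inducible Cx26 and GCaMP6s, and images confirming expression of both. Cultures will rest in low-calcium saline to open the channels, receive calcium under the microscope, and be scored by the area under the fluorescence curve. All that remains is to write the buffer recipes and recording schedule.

Choose the resting buffer by the response it preserves. Minimizing calcium seems sensible because it favors opening, but entry through the channels probably explains only the first brief spike. In keratinocytes, most of the area can come from a broad wave peaking two to three minutes later, possibly amplified by internal stores. Starting at 20 µM instead of 60 µM can erase this wave, and much of the sensitivity with it.

That warning rests on one cell line, so try several concentrations around 60 µM, each with and without 100 µM flufenamic acid.

1. Induce for about 24 hours, keeping some cultures uninduced.
2. Equilibrate fresh confluent cultures for 15 minutes at room temperature.
3. Record 20 seconds of baseline (F0) at one frame per second, then ten minutes in 2 mM Ca2+.
4. Add about 0.4 µM ionomycin, whose peak should clearly exceed the earlier ones.
5. Divide mean F − F0 by the peak ionomycin rise, and integrate from calcium addition until just before ionomycin.

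Test the ingredient at whichever concentration best separates blocked from unblocked cultures.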